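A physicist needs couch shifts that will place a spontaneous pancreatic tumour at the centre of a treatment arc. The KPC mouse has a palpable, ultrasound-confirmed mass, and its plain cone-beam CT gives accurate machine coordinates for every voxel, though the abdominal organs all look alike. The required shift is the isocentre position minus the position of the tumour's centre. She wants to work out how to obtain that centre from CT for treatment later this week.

A voxel's brightness is its tissue baseline plus a term proportional to iodine concentration. Baselines here are similar, so separation requires iodine. Concentration is net inflow summed over time, so poor perfusion need not prevent eventual enhancement. Fenestra LC, though liver-targeted, accumulates in KPC tumours, patchily reaching liver brightness by 24 hours. Therefore, inject the supplier's dose intravenously, scan a day later and outline the mass, excluding liver and spleen. Average all enclosed voxel coordinates equally, since using only bright ones skews the centre. Evidence is slight, so verify the location by ultrasound.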